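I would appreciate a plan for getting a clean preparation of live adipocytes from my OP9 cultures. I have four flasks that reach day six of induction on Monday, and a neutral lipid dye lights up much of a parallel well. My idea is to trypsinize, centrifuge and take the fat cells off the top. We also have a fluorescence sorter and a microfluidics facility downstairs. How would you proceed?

Six-day OP9 adipocytes can fail to float, so expect your pellet to contain all stages, roughly 7–40 µm, including many cells over 35 µm. Taking only the top could leave you almost nothing. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can give floating adipocytes, for reasons still unknown. The pelleting evidence is qualitative, so verify your recovery.

1. Put aside some well-mixed suspension before spinning gently.
2. Keep everything, and examine pellet, supernatant and surface for lipid-rich cells with nuclei.
3. Compare pellet counts and diameters with the unspun sample, particularly above 30 µm. If large cells are missing, search higher up and look for free lipid from rupture.
4. Assess maturity from size and droplet morphology together, because small cells also take up your dye.
5. If a layer floats, harvest and wash it. Purify pelleted adipocytes by size, for example by deterministic lateral displacement through micropillars. Gaps of 42 µm with a one-fifteenth row shift give a cutoff near 19 µm. Calibrate with your cells, stir and filter the input, and spin gently afterward to undo the roughly fortyfold dilution.

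Avoid the fluorescence sorter, which can lose about half the large cells at 10 psi and nearly all at 20 psi.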